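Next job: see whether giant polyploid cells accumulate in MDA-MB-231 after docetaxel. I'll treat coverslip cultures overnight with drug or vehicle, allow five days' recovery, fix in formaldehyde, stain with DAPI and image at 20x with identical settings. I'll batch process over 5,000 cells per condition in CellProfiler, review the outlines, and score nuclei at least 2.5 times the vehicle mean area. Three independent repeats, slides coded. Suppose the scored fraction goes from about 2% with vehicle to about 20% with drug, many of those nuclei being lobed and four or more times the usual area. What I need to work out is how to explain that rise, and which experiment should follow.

Let's start with what we measure, which is the area inside a DAPI outline. Could altered dye binding enlarge it without extra DNA? Binding mainly changes brightness, which might shift a thresholded edge slightly. We need about a 60% increase in diameter to reach our cutoff, and a doubling to reach four times the area. Staining cannot plausibly do that with reviewed outlines, or create lobes.

What else enlarges a nucleus? Arrested cells can flatten and swell, and touching nuclei can be merged. If there were no polyploidy, we would expect mostly smooth, moderately enlarged nuclei, or recognisable clumps of separate cells. These may contribute near the cutoff, but they explain many lobed nuclei at fourfold area poorly. Area still cannot give us an exact ploidy.

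We also have a fraction, so could docetaxel merely spare the original 2%? Getting to 20% would take about a twelvefold relative loss of ordinary cells, with the giants surviving. That is possible at a strongly toxic dose, so enrichment may contribute. However, large lobed nuclei are just what we expect from the drug's action, which favours new formation as well.

Our likeliest explanation is therefore a real accumulation of giant polyploid cells. Docetaxel stabilises microtubules and stalls mitosis, and some cells slip out without dividing, rebuilding lobed nuclei around a doubled genome. With mutant p53, MDA-MB-231 cells can then replicate their DNA again, while many ordinary cells die.

Next we should follow cells carrying fluorescent histone H2B by time-lapse from before treatment through recovery, recording absolute numbers. That will show whether ordinary cells become giants by slippage, failed cytokinesis or fusion, how much comes from selective survival, and whether giants later divide. Alongside it, we should measure DNA content with doublet exclusion, expecting a population beyond the line's normal G2/M peak.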